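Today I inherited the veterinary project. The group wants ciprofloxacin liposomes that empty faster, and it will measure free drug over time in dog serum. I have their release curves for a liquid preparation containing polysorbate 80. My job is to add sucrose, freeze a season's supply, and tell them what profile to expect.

I can't carry those curves over. Polysorbate 80 can agglomerate the lipid on freezing despite sucrose, so I'll test-freeze polysorbate 20 and Brij 30, discarding anything that deposits or clouds within thirty minutes of thawing. Even those mostly buy a burst, since the trapped drug crystallizes and leaves about half as fast. Dog serum may differ, so I'll compare 100 × (R30 − R0)/(100 − R0), using percent free drug at zero and thirty minutes, against unfrozen and surfactant-free frozen controls. If they need speed throughout, I'll keep it liquid.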